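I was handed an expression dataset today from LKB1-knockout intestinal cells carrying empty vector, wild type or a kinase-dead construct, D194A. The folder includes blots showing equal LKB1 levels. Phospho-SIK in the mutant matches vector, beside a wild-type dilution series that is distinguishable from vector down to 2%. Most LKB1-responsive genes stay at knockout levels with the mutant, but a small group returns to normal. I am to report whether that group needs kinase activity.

My first question is whether this mutant could be rescuing through leftover catalysis. That happens with LKB1 K78I, which is widely called kinase-dead but reportedly holds on to around 10% activity. So little can bring back nearly normal transcription and anti-PD-1 sensitivity even while tumors grow like the knockout. With K78I, I would have needed an inactive allele before saying anything about independence.

These cells carry D194A, however. It lacks the magnesium-binding aspartate and is the very allele I would have requested. The blot also shows no activity above background, at a sensitivity that would have exposed a K78I-sized remainder. I can read the rescue in the ordinary way.

1. I will select the genes that wild type clearly changes relative to vector, without using the mutant samples to choose them. This keeps tiny denominators out of the next step.

2. For each gene, I will use mean log expression to calculate (D194A − vector)/(wild type − vector). Protein levels already match, so the constructs can be compared directly.

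3. I will estimate uncertainty from the biological replicates and check that the small group is restored consistently. Values near one mean full rescue, and values near zero mean none. They describe expression and are not measurements of enzyme activity.

4. I will report the consistently restored genes as supporting a kinase-independent function of LKB1.

5. I will list the unrestored majority as apparently kinase-dependent, which fits the usual knockout-like profile of D194A. A firm claim about those genes would need the routine localization and partner-binding checks, because a structural defect can also prevent rescue.

The question I was given needs no additional allele. I will run the analysis on the existing samples and, if the group holds across replicates, write that its regulation appears not to require LKB1 catalysis.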